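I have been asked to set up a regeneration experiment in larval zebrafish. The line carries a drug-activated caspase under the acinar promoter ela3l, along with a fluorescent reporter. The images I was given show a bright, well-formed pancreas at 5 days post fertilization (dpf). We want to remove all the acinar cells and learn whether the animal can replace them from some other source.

Most people would dose at 5 dpf, since the reporter is already bright. But the tissue keeps dividing rapidly until about 7 dpf, and immature cells probably escape by switching on the transgene after washout. Roughly a twentieth would remain, and its early regrowth could mask any other source. I will wait for proliferation to fall and treat at 7–9 dpf. I expect virtually complete loss, then about four quiet days before recovery. That recovery apparently comes from ela3l-negative progenitors, though I would need permanent lineage tracing to confirm it.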